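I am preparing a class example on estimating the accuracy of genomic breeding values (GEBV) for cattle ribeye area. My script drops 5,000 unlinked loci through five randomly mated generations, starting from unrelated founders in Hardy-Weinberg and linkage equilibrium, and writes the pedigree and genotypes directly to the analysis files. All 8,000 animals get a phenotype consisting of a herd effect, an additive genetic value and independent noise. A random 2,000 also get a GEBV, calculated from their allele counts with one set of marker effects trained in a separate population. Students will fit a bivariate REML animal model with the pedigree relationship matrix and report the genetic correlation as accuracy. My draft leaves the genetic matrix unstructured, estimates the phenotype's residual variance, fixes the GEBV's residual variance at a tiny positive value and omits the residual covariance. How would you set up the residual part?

The residual for the GEBV has to hold whatever part of that number does not behave as an additive genetic value, so it helps to look at how the number is made. You multiply allele counts by one fixed set of effects and add them up. A calf's GEBV is therefore its parents' average plus a Mendelian sampling term, which is exactly the inheritance the animal model describes.

The marker effects are estimated with error, but does that error belong in the residual? A wrongly weighted allele carries the same wrong weight in every animal that inherits it. The error is thus heritable, and it lowers the genetic correlation, as it should if that correlation is to measure accuracy. Genotyping mistakes or misrecorded parents could create a real residual, but your script writes both files directly.

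Pedigree relationships are only expectations, and actual sharing between relatives varies around them. However, with unrelated founders in equilibrium, unlinked loci and random mating, the pedigree gives the correct expected covariance for any fixed sum of allele effects. Departures in one run contribute sampling error without adding a separate source of variance. Because the 2,000 animals are chosen at random, the missing GEBVs introduce no selection bias either.

A residual covariance would need something nongenetic shared by the two records. That can arise when an animal's own phenotype helps train its prediction, but your training population is separate and your noise is independent. Besides, a residual with no variance cannot covary with anything. Estimating these two extra parameters would put REML at a boundary, inviting convergence trouble for your students with nothing to gain.

I would keep the residual part as you drafted it. With herd fitted for the phenotype, estimate its residual variance, omit the covariance, and fix the GEBV's residual at something like a ten-thousandth of the GEBV variance, simply to keep the matrix invertible. I am confident of this for your simulation, because the structure follows from how you generate the data.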